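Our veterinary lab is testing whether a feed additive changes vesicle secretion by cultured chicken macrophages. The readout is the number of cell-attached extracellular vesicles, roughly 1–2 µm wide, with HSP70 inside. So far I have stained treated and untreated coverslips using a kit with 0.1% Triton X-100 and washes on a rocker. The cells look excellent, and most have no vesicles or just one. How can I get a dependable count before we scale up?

Cut the detergent drastically first. Your kit may be clearing away the vesicles you want to count, probably because paraformaldehyde fixes lipids poorly. They can fall off at 0.01% SDS plus 0.004% Triton while the cells continue to look fine.

I would run the next batch this way.

1. Give the cells 45 minutes in 4% paraformaldehyde in PBS at 37 °C and rinse lightly. Record a baseline number of vesicles per cell by transmitted light.
2. Add 150 µL of 0.1% SDS and 60 µL of 0.1% Triton X-100 to 9.79 mL of PBS. The final concentrations are 0.0015% and 0.0006%, respectively.
3. Cover the cells with this for 8 minutes at room temperature, then wash just once with PBS. Skip the rocker and aim the pipette away from the cells.
4. Use 5% serum to block, followed by an hour in primary antibody and an hour in secondary. None of these solutions or later washes should contain detergent, so check the kit's buffers.
5. Take confocal z-stacks and score vesicles larger than 0.5 µm, leaving out bodies in which DAPI shows nuclear material.
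6. Count by transmitted light again and divide by your baseline to get retention for each group.

Be prepared to lose about half even with careful handling. Present your numbers as lower bounds, process both groups identically, and include the percentage of cells with vesicles, as secretion is unsynchronized.

These amounts rest on approximate counts in a single mouse line with a single marker, so verify them in chicken cells. Choose the weakest mixture that gives internal signal above no-detergent and isotype controls, raising it only in small steps and staying well short of the detaching strength. Some vesicles may remain inaccessible to antibody. If vesicles are still scarce, look for surface pits by scanning electron microscopy, alongside a coverslip you have stripped on purpose.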